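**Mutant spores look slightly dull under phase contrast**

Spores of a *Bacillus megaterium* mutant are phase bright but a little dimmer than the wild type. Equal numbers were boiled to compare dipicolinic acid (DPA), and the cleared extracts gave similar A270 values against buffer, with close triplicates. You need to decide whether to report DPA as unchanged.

**Possible cause:** Proteins, nucleotides or other absorbers may be masking a DPA shortage. Replicates reproduce that bias faithfully. Such masking occurs in DPA-less *Clostridium difficile*, but its frequency in other species is unknown, so your readings establish neither normal content nor a defect.

**Action:** Pair every boiled sample with an unboiled one from the same preparation, using about three preparations per strain. Put roughly 2 × 10^7 spores in 1 ml per tube, incubate for an hour at boiling or 37°C, and centrifuge. Report both absorbances and their difference.

Verify by adding 10 µl of each supernatant to 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. Wait 15 minutes and measure 545 nm emission under 270 nm excitation, using DPA standards in that buffer.

**Interpretation:** High unboiled absorbance, little gain on boiling and negligible terbium signal indicate missing DPA, provided a DPA spike is recovered. Strong terbium signal in the unboiled tube suggests leakage or premature germination. Report unchanged content only if the terbium results match.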